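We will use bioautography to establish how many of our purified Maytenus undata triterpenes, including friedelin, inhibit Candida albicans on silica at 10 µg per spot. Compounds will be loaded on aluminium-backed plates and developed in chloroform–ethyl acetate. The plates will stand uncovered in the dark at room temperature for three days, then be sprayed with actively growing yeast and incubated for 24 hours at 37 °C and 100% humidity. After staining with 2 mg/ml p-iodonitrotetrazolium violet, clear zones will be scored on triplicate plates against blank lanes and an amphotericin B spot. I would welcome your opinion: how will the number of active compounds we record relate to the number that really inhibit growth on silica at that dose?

If I imagine the count coming out wrong despite clean blank lanes and a good amphotericin B zone, I first look at the three days of drying. Those controls show that the solvent has gone and the yeast responds, but not that each triterpene is still there. Could friedelin have evaporated? It has a molecular mass of about 427, melts at around 260 °C and has negligible vapour pressure at room temperature, with adsorption to silica holding it further. Losing a meaningful part of 10 µg that way is implausible. Drying removes the chloroform and ethyl acetate and leaves the triterpenes behind.

Next I wonder whether a compound could stay put but change, since silica exposed to air can promote oxidation or acid-catalysed reactions. Friedelin is a saturated ketone and should be robust, as are most ordinary pentacyclic triterpene alcohols and acids. A quinone methide or a sensitive allylic derivative would deserve more thought, but changing the count would require enough conversion to carry it across the inhibition threshold. In the dark at room temperature, I think that is unlikely for most such isolates, and nothing given points to it.

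Working back from a false positive, I could imagine a greasy spot repelling the spray and staying pale because few cells landed there. Blank lanes would miss that. However, 10 µg spread through a developed spot is a small load relative to the silica, and a day at saturating humidity favours even wetting and growth. Poor diffusion is also of little concern, because the yeast sits directly on the compound and the question is specifically about activity on silica.

I therefore expect the number you record to match the number that really inhibit Candida on silica at 10 µg, apart from any borderline spots. I would run it as planned and read a negative friedelin spot as inactivity under those conditions.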